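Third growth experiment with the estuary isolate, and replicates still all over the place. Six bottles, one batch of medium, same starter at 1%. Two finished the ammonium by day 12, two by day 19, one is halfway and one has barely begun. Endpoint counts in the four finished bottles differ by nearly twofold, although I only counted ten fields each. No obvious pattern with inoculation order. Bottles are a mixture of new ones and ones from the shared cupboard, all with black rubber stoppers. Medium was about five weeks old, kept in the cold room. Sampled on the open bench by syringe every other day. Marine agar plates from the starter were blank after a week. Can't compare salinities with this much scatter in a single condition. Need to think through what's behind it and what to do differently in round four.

My best bet is the bottles and stoppers, since medium and starter were shared. In order of likelihood:

1. Something is inhibiting growth. Black rubber can leach inhibitors, and cupboard bottles may carry detergent. I'll use one batch of bottles, soaked in 10% HCl and rinsed with ultrapure water, with polypropylene caps and plenty of headspace.
2. A small inoculum is magnifying differences in lag, perhaps through peroxide stress. I'll make fresh medium, check its pH, add 0.1 mM pyruvate, and inoculate one bulk volume with 5% late exponential starter before splitting it.
3. Sampling introduced contaminants. Blank starter plates say nothing about the bottles and miss many heterotrophs, so I'll check all six by microscopy and 16S PCR, then sample in the hood.

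The twofold spread could be largely counting error. I'll recount at least 20 fields and 400 cells, and compare salinities using the slope of log nitrite against time, which separates rate from lag.

Before discarding anything, I'll check whether the slow bottles came from the cupboard. Round four will use one salinity, with triplicates of clean bottles with plastic caps, clean bottles with rubber stoppers, and cupboard bottles with plastic caps. If even the first set scatters, I'll try disposable polystyrene flasks and give the starter two or three prompt transfers before repeating.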